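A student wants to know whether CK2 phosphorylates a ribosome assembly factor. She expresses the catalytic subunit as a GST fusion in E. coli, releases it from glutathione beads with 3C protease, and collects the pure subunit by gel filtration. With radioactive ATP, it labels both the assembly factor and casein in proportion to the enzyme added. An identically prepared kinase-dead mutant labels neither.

A kinase preparation carrying GST can label proteins that the free kinase does not, even while its activity on an established substrate looks normal.

**1. When would that undermine an experiment like hers?**

It would matter if all the evidence came from the intact fusion. Casein would show only that the enzyme was active, and the dead mutant would lose any tag-enabled activity along with the genuine kind. She would then need to remove or replace GST and compare both substrates again.

**2. Which form of the enzyme went into her reactions?**

She used the untagged subunit. The protease left GST on the beads, and gel filtration purified the released kinase. Her signal already arises without the tag, so she needs no additional tag comparison.

**3. What should she conclude?**

She can read her controls in the usual way. Labelling follows enzyme dose and requires a working active site, so she should report that CK2 directly phosphorylates the factor in vitro, giving its efficiency relative to casein. Whether this happens in cells is a separate question.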